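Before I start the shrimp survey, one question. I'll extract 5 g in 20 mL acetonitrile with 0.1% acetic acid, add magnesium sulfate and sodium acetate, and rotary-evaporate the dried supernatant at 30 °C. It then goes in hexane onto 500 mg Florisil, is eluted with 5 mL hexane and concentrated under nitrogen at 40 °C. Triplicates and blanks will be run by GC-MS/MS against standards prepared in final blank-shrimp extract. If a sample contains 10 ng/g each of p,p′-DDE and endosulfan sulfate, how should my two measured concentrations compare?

Each 5 g portion contains 50 ng of each compound. Shrimp is lean, with roughly 50 mg of lipid in that portion, so 20 mL of acetonitrile should extract most of both. Evaporation at 30–40 °C should also cause only modest losses, provided that the residue is not left blowing dry. Neither step should produce a large difference between them.

The Florisil step is much more selective. A 500 mg bed holds roughly 0.5–1 mL of solvent, so 5 mL provides about five to ten bed volumes and recovers only weakly retained compounds. Nonpolar p,p′-DDE moves readily in hexane. Endosulfan sulfate has a polar cyclic sulfate group, binds strongly and is among the last organochlorines to leave Florisil, normally requiring a substantial addition of ether or acetone. Fifty nanograms cannot saturate the sorbent, and a few milligrams of coextracted lipid are unlikely to deactivate it enough for hexane to work.

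The calibration will conceal this loss. Standards added to final blank extract correct for matrix effects in the instrument, but they never pass through the cartridge. The calibration line can therefore be excellent, the blanks clean and the triplicates consistent while the analyte is discarded with the Florisil.

The two results should differ greatly. DDE should read reasonably near 10 ng/g, roughly 7–10, whereas endosulfan sulfate will probably be near zero or below the quantification limit. Before the survey, the eluent should be strengthened, for example to about 10 mL of hexane containing 10–20% acetone. Blank shrimp spiked at 10 ng/g before extraction should then give about 70–120% recovery for both compounds. Analysing the hexane fraction and a subsequent acetone–hexane fraction separately would confirm where the sulfate elutes, and labelled surrogates added before extraction would track recovery in the survey samples.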